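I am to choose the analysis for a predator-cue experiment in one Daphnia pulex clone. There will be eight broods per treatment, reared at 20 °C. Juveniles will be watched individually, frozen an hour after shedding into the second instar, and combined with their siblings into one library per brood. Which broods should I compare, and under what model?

Timed juveniles make me think about hidden differences in developmental progress. Broods taken at one age late in an instar can be at different distances from molting, so a lagging treatment appears to repress premolt genes. That would call for matching on kkv and nvd1.

But the trouble needs room for animals to drift apart between the timing landmark and collection. Here the landmark is each animal's own molt, only an hour earlier. A slow developer just gets frozen later, and everyone is postmolt, when both markers are low and no comparable split is expected.

I will keep every brood with good RNA, treat each as one replicate, and fit the ordinary count model with treatment as its only term.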